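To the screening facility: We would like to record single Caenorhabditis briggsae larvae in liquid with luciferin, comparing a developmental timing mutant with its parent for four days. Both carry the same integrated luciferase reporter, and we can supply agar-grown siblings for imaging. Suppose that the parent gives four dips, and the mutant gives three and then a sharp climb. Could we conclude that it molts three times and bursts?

Reply: Reporter differences would be most people's concern, but your strains share one insertion.

The harder problem is that you would count a process by the mark it leaves when it succeeds. A failed attempt may leave another mark, and be filed as an unrelated event. Your climb could therefore hide a fourth molt, making you report an early end to molting and an injury to the wrong organ.

In C. elegans lin-28; lin-46 mutants, a rise in place of a dip can mark pharyngeal cuticle that fails to shed. The extra light is unexplained, so for C. briggsae this is only a suspicion, but you shouldn't assume bursting or immediate death. Please skip the agar siblings, because the C. elegans mutants look normal on plates. We'll stop the run after the climb and recover mutants by well, including any with ordinary traces. Under differential interference contrast, a burst should show tissue extruded through the vulva, and failed shedding should show old cuticle still attached at the mouth.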